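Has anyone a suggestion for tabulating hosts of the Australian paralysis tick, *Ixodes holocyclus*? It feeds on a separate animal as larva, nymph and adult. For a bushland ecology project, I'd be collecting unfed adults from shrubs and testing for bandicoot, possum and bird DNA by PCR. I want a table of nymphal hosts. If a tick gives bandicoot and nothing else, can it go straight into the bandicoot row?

**Best answer:** It can go in a bandicoot row, but don't head the table "nymphal hosts" yet. In laboratory *Ixodes ricinus* fed through membranes, most meals go undetected in adults, and sometimes the only host found is the larval one. If your species shares that behavior, a bandicoot-only tick might have spent its nymphal meal on a possum.

Even for *I. ricinus*, labs report different outcomes, so test your own system. Arrange with a rearing facility for adults given blood A as larvae and blood B as nymphs, both detectable by your PCR. Include young adults, and controls that never had A.

- If A turns up more than in controls, you can't assign stages.
- If controls show A just as often, repair the contamination or specificity problem and try again.
- If B is frequent and A never appears, nymphal calls are reasonable for those hosts, ages and assay conditions.
- If you detect little of anything, the test hasn't answered the question.

Until you get the third outcome, title your table "Hosts of larvae or nymphs, stage unresolved."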